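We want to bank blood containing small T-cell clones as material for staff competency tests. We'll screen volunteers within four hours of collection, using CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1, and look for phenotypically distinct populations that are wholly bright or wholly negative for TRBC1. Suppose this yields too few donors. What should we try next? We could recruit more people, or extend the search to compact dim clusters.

One might first blame a poor yield on specimens deteriorating, but staining within four hours makes that unlikely.

Extending the search changes the kind of evidence you accept. You would be admitting readings from the uncertain middle of a test that sees only one of two categories. Relaxing any test that way brings in more candidates, without distinguishing real weak signals from false ones. In reference material, the mistakes then become the answer key.

For TRBC1 this is a practical problem. Used alone, it commonly gives artefactual dim subsets among both CD4+ and CD8+ cells, including in people with no T-cell malignancy. The mechanism hasn't been established. You could fill the bank with polyclonal samples and then fail the staff who rightly decline to call them clonal. Some dim subsets may contain real clones, though, so discarding them all could waste useful donors.

Try dual staining next, and regard every dim cluster as indeterminate in the meantime. Put TRBC1 and TRBC2 in the same tube, exclude γδ cells, and outline each candidate by features such as altered CD5 or CD7, without using TRBC1. Acquire 200 or more events in that gate and check that the remaining T cells resolve into two populations. Divide TRBC2-positive by TRBC1-positive events, taking below 0.18 or above 5.7 as restriction once your own controls support those limits. Bank a dim sample as clonal only when this, Vβ analysis or gene rearrangement testing confirms it.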